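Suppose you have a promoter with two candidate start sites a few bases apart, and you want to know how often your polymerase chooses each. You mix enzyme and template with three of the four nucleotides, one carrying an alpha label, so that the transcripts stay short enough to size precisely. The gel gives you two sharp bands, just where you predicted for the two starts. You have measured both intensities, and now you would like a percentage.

Before you divide one number by another, ask where that upper RNA begins. A missing nucleotide makes an imperfect barrier. Misincorporation or a trace contaminant can take polymerase on to the next stop, and downstream RNA can then have precisely the upstream length. It could account for your entire upper band.

So begin on paper. Subtract each start position from each of the first few stop positions. If no lengths coincide and your gel resolves them, size is enough. If two stops have the same spacing as your starts, keep going.

Run a lane with all four nucleotides. Short bands that persist unchanged are probably abortive. In the three-nucleotide lane, anything longer than all the first-stop products reveals a leak, though seeing nothing there doesn't clear you.

Now comes the experiment that matters most. In separate reactions, supply each start's initiating nucleotide labeled with gamma-32P, which survives only at the 5′ end. Use no phosphatase, and include inactive polymerase as a control, since kinases can also transfer label. Downstream label in the upper band demonstrates read-through. Upstream label there still allows a mixture. Missing label is inconclusive, because a start may need so much nucleotide that the tracer is swamped, or may need cellular factors. If both starts use the same nucleotide, map longer transcripts by primer extension.

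Next, call the upper-to-lower ratio with the downstream label r. Under identical conditions with body label, divide the lower signal by its number of labeled phosphates to get S. Downstream RNA is D = S(1 + r). Upstream RNA is U = (upper signal − rSn)/m, where n and m count labeled phosphates in the read-through and upstream products. Your share is U/(U + D), assuming similar turnover and negligible further leakage.

Finally, try purer nucleotides or shorter incubations, which may shrink the leak. Its size must be measured for your enzyme. Until you have 5′-end evidence, report zero to the apparent share.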